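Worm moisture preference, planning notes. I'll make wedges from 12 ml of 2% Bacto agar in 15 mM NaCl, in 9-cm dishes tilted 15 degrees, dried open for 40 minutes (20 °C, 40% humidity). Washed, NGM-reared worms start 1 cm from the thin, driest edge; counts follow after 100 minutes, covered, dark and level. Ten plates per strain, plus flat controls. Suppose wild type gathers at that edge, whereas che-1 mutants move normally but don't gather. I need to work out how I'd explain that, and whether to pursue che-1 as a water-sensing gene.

The likeliest explanation is salt chemotaxis, and I shouldn't pursue che-1 as a water-sensing gene on this result.

Drying removes water and leaves salt behind. Any sodium contaminating the agar adds to the 15 mM NaCl I am putting in deliberately. If evaporation takes roughly 0.1–0.2 mm of water from the surface, the thick end barely changes, but gel 0.5 mm deep becomes about 25–65% saltier, and the very edge more so. That is a rise of several millimolar or more, which worms readily detect. Salt diffuses only about 4 mm in 100 minutes, so the gradient would spread towards the starting point and persist through much of the assay.

The direction fits too. Worms fed on NGM, with about 50 mM NaCl, climb towards that concentration from 15 mM. Because che-1 specifies the ASE neurons, the main salt sensors, mutants would move normally yet fail to gather even if their water sensing were intact. Flat controls can't separate these explanations because they lack both gradients.

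I'll first repeat the wedges at about 100 mM NaCl, above the rearing concentration. Salt seeking predicts that the edge preference will vanish or reverse, whereas a preference for dryness should persist. I'll also measure sodium or conductivity in edge and interior slices, and test both strains on flat, evenly moist plates with a matching salt gradient. Only a che-1-dependent preference that survives uncoupling salt from moisture would justify following up.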